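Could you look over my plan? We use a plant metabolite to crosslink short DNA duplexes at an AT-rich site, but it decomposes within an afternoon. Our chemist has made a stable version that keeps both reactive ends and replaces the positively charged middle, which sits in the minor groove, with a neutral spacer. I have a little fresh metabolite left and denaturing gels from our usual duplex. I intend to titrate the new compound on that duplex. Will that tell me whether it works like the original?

Crosslink yields reflect both attraction to favored sites and exclusion from others, and one group can supply both. Your charged middle may favor AT grooves while clashing with guanine, so removing it could reverse the preference, leaving your usual duplex almost untouched. Run both compounds on matched single-site duplexes with zero, one and two central GC pairs, at equal pH and below saturation on each compound's best substrate. Rank crosslinked over total DNA within each compound, and require matching rankings and reacting bases. Evidence for reversal is thin, so let this panel decide.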